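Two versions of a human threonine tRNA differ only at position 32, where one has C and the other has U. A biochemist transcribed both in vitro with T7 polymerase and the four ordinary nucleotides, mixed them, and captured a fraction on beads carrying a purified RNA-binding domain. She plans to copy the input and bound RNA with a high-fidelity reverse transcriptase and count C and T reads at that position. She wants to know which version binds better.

A T call arises either because the RNA contained U or because a C was misread. Let f be the true U fraction, a the chance of reading C as T, and b the chance of the reverse error. Neglecting other substitutions, the observed T fraction is t = f(1 − b) + (1 − f)a.

In cellular threonine tRNA, position 32 often carries N3-methylcytidine (m³C), which can make a large. General fidelity is then a poor guide to enzyme behavior. ProtoScript II, for instance, misincorporates strongly at m³C despite being a routine M-MuLV derivative.

These transcripts, however, were made from ordinary nucleotides and never met a methyltransferase. They contain no m³C, so ordinary fidelity governs a and b. Both are small, t is approximately f, and the planned high-fidelity enzyme is appropriate.

Calculate t = T / (C + T) for each library. The relative enrichment of the U version is E = [t / (1 − t)] in bound RNA divided by the same quantity in the input. A value reproducibly above one indicates preferential capture of the U version.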